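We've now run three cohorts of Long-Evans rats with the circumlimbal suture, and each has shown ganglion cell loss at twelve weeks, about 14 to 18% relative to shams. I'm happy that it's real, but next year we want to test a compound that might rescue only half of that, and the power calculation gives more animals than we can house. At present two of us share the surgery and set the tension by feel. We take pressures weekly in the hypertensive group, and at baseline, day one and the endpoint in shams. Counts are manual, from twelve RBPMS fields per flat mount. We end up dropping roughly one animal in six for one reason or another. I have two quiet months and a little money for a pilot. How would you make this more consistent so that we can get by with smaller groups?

I'd start with counting, since twelve fields can leave sampling error as large as your 7 to 9% rescue. Tile-scan your existing mounts, count whole retinas automatically with RGCode or Cellpose, and validate against masked manual counts. Recalculate power, with and without fellow eyes as a covariate.

Check your shams' endpoint pressures too. A suture that merely lies flat can raise pressure weeks later, shrinking your group difference. Tie shams with visible gaps above the conjunctiva, and preset a pressure limit for excluding them.

Next, review why animals were dropped. If it's mostly slippage or pressure spikes, pilot about twelve rats with one surgeon, adjusting tension to a fixed tonometer target taken from your best previous animals. Recheck at one hour and one day, then weekly, and measure shams on the same schedule throughout.

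For the drug study, randomise after surgery, stratified by pressure, and put most animals into the treated and vehicle arms. If that still exceeds your housing, run two balanced, consecutive cohorts.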